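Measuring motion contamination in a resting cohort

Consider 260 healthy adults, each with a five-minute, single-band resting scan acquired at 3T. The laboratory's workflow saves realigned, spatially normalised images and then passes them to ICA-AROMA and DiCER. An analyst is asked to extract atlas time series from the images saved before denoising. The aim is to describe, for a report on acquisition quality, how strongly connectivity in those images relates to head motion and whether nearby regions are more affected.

The usual approach is to compute the motion metrics once and treat them as fixed. Its flaw appears when scans of this kind have passed through ICA-AROMA, which finds different components from different random starts. Cohort-level metrics then change from run to run, and DiCER widens the spread.

Here, however, the time series come from images saved before either step. Nothing that ICA-AROMA or DiCER does afterwards can reach them, and the remaining calculations are fixed arithmetic. A single pass is correct.

Begin with the realignment parameters. For each volume, calculate framewise displacement by summing the absolute changes in the three translations and three rotations, converting rotations from radians to millimetres on a sphere of radius 50 mm. Average over the scan to obtain one motion value per participant.

Next, average the voxel time series within each atlas region. Correlate every pair of regions and apply the Fisher transform, z = arctanh(r). Each pair is called an edge, and each participant now has one connectivity value for every edge.

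Then take the edges one at a time and correlate their connectivity values with mean framewise displacement across the 260 participants. The resulting coefficients are the QC-FC values. Calculate their mean and draw their histogram. A distribution shifted above zero indicates that people who move more tend to have higher measured connectivity, which is common before denoising.

Finally, calculate the Euclidean distance between the region centres for each edge, and take the Spearman correlation between distance and QC-FC. A negative coefficient indicates that the association with motion is more positive for nearby regions.

The analyst should perform this calculation once on the saved images and put the histogram, mean QC-FC and distance correlation in the acquisition report.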